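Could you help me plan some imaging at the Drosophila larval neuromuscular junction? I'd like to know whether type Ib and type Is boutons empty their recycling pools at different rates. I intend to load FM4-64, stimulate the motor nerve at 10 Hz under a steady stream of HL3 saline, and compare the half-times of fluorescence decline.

The standard approach trusts saline to remove released dye, but slow removal can masquerade as slow release. In mouse hippocampal cultures at 20 Hz, the scavenger Captisol speeds FM4-64 loss, qualitatively matching the faster-washing FM2-10. Results vary by lab even there, and whether larvae need it is an open question. Interleave both dyes at 10 Hz, with and without 1 mM Captisol throughout washing and stimulation, and compare fractional loss rates. Stay with HL3 alone if all four agree. Adopt Captisol for every larva if it raises FM4-64 to an unchanged FM2-10 rate.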